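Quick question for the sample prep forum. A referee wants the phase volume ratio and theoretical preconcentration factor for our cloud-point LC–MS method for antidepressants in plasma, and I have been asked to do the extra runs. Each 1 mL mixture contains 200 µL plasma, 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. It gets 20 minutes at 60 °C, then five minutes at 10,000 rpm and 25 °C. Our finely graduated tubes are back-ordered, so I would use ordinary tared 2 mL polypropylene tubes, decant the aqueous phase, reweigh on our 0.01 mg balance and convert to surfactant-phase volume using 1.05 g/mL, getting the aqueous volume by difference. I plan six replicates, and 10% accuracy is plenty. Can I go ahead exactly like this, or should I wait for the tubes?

Weighing is easily sensitive enough. Your tube contains about 60 mg of surfactant before counting its water, so balance error is trivial, and capping should make evaporation minor. The density conversion is also fine, since a mixture of water, this salt and Triton should lie within a few percent of 1.05 g/mL. Plasma protein may add some mass, but it would also occupy space in a graduated tube, so that is no reason to wait.

Decanting gives me more pause. It works for Triton X-114 in dilute aqueous samples because the surfactant phase is denser than water, sinks and clings to the tube, usually after chilling. Your aqueous phase contains 20% ammonium acetate plus plasma solutes, which I would estimate puts it near 1.04 g/mL. That is almost the density you are assigning to the surfactant phase. A difference too small to matter for the volume conversion could therefore decide which layer is on top. The surfactant might settle loosely or float, and spinning at 25 °C does not guarantee a plug that stays put. You could pour away the material you meant to weigh, and six replicates could share the same bias.

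I cannot tell from the recipe which way it will go, but you can cheaply make the measurement work either way. I am fairly confident that weighing will then meet your 10% target.

Go ahead with the ordinary tubes, but first run one complete plasma mixture and see where the viscous surfactant layer sits. Then, for the six replicates, withdraw the aqueous phase with a fine needle or gel-loading tip instead of pouring, reaching beneath the surfactant if it floats, and reweigh and calculate as planned.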